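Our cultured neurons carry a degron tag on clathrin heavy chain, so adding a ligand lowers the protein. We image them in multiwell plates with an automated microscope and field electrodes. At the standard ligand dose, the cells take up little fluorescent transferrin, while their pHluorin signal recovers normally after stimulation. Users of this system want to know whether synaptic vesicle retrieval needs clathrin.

1. Titrate the ligand until immunostaining shows at least 90% loss. Retrieval can look normal with a quarter of clathrin left, yet collapse near an eighth, even at 37°C.
2. Calculate residual clathrin as treated over untreated staining, both background-subtracted. Blocked transferrin uptake cannot replace this measurement, because uptake fails first.
3. Plot uptake and retrieval rate against residual clathrin. Labs' results are mixed, so check where each falls in your cells.
4. If retrieval never slows, report only that it tolerates the depletion reached, since deeper loss remains untested.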